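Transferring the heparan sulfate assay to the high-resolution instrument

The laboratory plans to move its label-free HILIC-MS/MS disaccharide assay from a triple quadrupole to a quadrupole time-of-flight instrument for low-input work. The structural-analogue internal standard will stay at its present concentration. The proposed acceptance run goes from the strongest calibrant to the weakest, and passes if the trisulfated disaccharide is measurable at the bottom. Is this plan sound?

1. Start by comparing a solvent blank with a blank containing only the internal standard at its working level. The plan needs this addition because, in this type of assay, ΔUA,2S-GlcNAc,6S can become unmeasurable while all the others, including the trisulfated species, remain measurable. Background from the standard is the likely cause, although evidence is limited. Whether the new instrument shows the effect has to be checked.

2. Hold back concentrated calibrants until the checks are finished. Running them first could introduce carry-over and confuse the blanks.

3. Inject a mixture supplying 0.025 pmol of each disaccharide, with and without the spike. This shows what the spike does to a small signal. Ideally, run both mixtures and both blanks three times.

4. Examine every analyte's channel. Any signal contributed by a constant spike dominates once that analyte is dilute enough, and a good trisulfated peak cannot reveal this in another channel.

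5. Interpret the blanks first. Signal in both calls for a search for carry-over or contamination. Signal in just the spiked one implicates the spike, so try less of it, another lot or different transitions. None is a guaranteed cure, and less spike may worsen precision, so retest afterwards.

6. If the blanks are clean, compare the mixtures. An analyte weakened by the spike suggests ion suppression. One that is weak without it suggests sulfate loss, adducts, adsorption or poor ionisation.

7. Where background persists, base reporting limits on replicate spiked blanks and record blank-level signals as not detected. Subtraction corrects a steady bias but cannot remove its noise. Ordinary normalisation is fine where both samples and calibrant lie far above the spiked blank.

8. Repeat the blanks for each new lot, since purity might differ. If they are clean and every disaccharide in the spiked low mixture is measurable, accept the method unchanged.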